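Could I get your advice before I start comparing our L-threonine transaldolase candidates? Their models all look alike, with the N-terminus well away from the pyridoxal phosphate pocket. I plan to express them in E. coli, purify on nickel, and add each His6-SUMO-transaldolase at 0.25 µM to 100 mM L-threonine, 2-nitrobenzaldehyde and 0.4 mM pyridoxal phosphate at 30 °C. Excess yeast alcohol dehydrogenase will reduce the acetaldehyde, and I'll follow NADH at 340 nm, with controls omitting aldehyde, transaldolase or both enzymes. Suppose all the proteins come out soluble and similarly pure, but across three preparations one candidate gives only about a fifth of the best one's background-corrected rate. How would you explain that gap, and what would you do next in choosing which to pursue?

The SUMO tag is the first thing to consider, since it could hinder folding or subunit assembly as well as aid solubility. To explain the gap, it would have to cost one candidate about 80% of its activity while sparing a close structural relative. With the same tag on every protein, remote N-termini and uniformly soluble preparations, that is unlikely.

The aldehyde also does more than serve as substrate. It absorbs at 340 nm, is light-sensitive and may be reduced by the dehydrogenase. Those backgrounds are shared and appear in the control lacking transaldolase, while the control lacking aldehyde reveals uncoupled threonine cleavage. Pyridoxal phosphate adds a steady absorbance, and traces of nickel or imidazole should be similar and well diluted. None is likely to single out one candidate fivefold.

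Handling could matter because some of these enzymes purify partly as a pink, inactive cofactor adduct that light clears. The weak candidate would need to be mostly trapped while the best was largely free. A modest contribution is more plausible, and a spectrum showing little absorbance near 515 nm would dismiss it.

The likeliest explanation is therefore a real difference in turnover or substrate affinity under these conditions, which similar folds readily allow. The fastest candidate should go forward, with HPLC confirming the β-hydroxy amino acid, its yield and its diastereomeric ratio. Threonine and aldehyde titrations would then show whether its advantage holds at the intended working concentrations. Tag removal is not needed before making that choice.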